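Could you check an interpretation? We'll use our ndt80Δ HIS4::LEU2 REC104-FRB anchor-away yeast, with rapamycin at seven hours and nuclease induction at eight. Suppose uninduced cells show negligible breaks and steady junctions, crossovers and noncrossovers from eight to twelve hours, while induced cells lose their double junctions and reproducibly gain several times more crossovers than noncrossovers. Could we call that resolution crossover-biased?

With any gain over a control, I ask whether the treatment could have suppressed something that the control went on producing. That would make one product look scarce. It is a real risk in ndt80Δ cells, where continuing breaks ordinarily sustain noncrossover formation, and an unbiased nuclease can appear to favour crossovers, probably by cutting the young intermediates.

For that to happen, though, noncrossovers must be forming in the background. In the outcome you describe, Rec104 has been withdrawn, breaks are negligible and the uninduced products stay level for the entire window. The nuclease has no background production to displace, and the new products appear as the stored junctions vanish.

So yes, read it at face value. Divide the crossover gain by the noncrossover gain, and report crossover-biased resolution of accumulated junctions at this hotspot.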